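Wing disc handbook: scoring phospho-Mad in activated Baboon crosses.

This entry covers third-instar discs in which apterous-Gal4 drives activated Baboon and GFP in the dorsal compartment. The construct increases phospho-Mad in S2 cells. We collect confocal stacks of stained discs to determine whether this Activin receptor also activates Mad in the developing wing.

Most people look for extra staining and call the transgene inactive if none appears. That overlooks loss of the gradient that Thickveins already generates. Excess Baboon can erase it, probably by occupying their shared partner, Punt.

1. Predict surviving Thickveins signal and direct Baboon output separately, because the antibody reports their sum. If Punt is limiting and dSmad2 blocks Baboon's access to Mad, expect dimming.

2. Score the central stripes for loss and the lateral pouch for gain, since each reveals a different effect.

3. Compare with GFP-negative ventral cells to verify staining, and with Thickveins knockdown to recognize true loss.

4. Express Punt with and without Baboon, because replenishing a sequestered partner should restore signal. Overshoot is possible. Rescue is only suggestive, as Punt might also boost Baboon.

5. Deplete dSmad2 with and without Baboon to expose direct output, then also deplete Thickveins to check its source.

6. Stain baboon mutants before inferring a normal role, because overexpression can create competition.

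Support for suppression is thin, so confirm it with a second driver.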